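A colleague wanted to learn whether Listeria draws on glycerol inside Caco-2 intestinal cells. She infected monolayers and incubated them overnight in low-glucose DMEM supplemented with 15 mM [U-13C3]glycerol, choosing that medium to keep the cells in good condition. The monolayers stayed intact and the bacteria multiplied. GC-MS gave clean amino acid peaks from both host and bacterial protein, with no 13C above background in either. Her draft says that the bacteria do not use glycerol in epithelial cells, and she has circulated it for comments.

The conclusion does not follow, because nothing shows that the tracer reached the bacteria. It has to pass through the host first, and the host is unlabelled too. This run should be described as uninformative.

The leading suspect is the medium. Low-glucose DMEM still contains about 5.5 mM glucose, and in J774A.1 macrophages less than half that can eliminate glycerol labelling in both partners while the cells stay healthy. Inhibited uptake is a possible explanation. The evidence is narrow, with no established mechanism or threshold, so she should test the effect in Caco-2 cells as part of the repeat.

1. Grow the monolayers in their normal glucose-containing medium.
2. Wash at infection and supply glucose-free medium with 20 mM [U-13C3]glycerol and 2 mM glutamine. This is the change that matters most, and it applies to all later media, including any antibiotic step. Dialysed serum may help, although its benefit is untested.
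3. Set up matching wells with the same tracer plus glucose, using wild-type bacteria in both conditions.
4. Collect after roughly six hours. Keeping the withdrawal short is what protects the cells. Compare viability and bacterial numbers between conditions.
5. Run host and bacterial protein hydrolysates separately by GC-MS, and correct for natural abundance.
6. Express enrichment as percentage 13C excess, 100 × Σ(i × fᵢ)/n, taking fᵢ as the proportion of molecules with i heavy carbons among n.

Label that appears only without glucose would implicate the original medium. Bacterial enrichment clearly exceeding the host's would suggest direct use, especially with triply labelled aspartate, an amino acid Listeria synthesises itself. A mutant unable to break down glycerol should then lose most of that label. If both fractions remain blank, delivery is still unproven.

The revised draft should acknowledge that removing glucose may exaggerate reliance on glycerol, and that the assay cannot see unlabelled glycerol made by the host.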